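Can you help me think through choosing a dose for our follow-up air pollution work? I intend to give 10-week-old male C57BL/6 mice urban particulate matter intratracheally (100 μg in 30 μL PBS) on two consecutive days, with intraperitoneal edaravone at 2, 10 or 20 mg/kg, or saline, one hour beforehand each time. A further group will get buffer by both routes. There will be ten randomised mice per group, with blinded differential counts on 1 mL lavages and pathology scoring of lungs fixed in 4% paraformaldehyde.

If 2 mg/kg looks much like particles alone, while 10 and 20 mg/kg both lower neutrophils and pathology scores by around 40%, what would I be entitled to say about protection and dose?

One concern is that edaravone clears quickly, whereas particles persist. Dosing an hour before each instillation nevertheless covers part of the early oxidant response, and inadequate exposure would tend to hide protection rather than create it. It limits claims about other schedules without undermining this result.

Another is that fewer lavage neutrophils could reflect cells being retained in tissue, or poorer fluid recovery. That would require a large, treatment-specific bias at both higher doses, and would not explain the matching improvement in blinded pathology. Agreement between the two readouts makes reduced inflammation much the likelier explanation.

Provided particles clearly raise both measures above the buffer group, the results would support saying that edaravone pretreatment at 10 or 20 mg/kg partially protects these mice against acute particle-induced lung inflammation, by around 40%. There would be no detectable benefit at 2 mg/kg and no evident gain from doubling 10 to 20 mg/kg. This is consistent with a plateau, although ten mice per group could miss a modest difference, and the minimum effective dose may lie between 2 and 10 mg/kg. For follow-up on the same schedule, 10 mg/kg is the sensible choice as the lowest effective dose tested.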